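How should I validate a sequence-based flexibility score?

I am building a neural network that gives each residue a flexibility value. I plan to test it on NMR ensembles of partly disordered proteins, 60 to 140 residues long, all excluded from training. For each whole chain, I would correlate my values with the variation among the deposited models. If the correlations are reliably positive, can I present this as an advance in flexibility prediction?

Best answer: Require your network to beat the rule coil > strand > helix first. On proteins like yours, IUPred, DISOPRED3 and PROFbval do not rank flexibility significantly better than that rule, so a positive correlation can come without any advance.

Run PSIPRED on each sequence and score helix 1, strand 2 and coil 3. For the target, superpose each sliding 10-residue window separately and average every residue's RMSD over its windows. Calculate two Spearman correlations with that target per protein, one for the network and one for the rule. Report the median paired difference, its confidence interval and a Wilcoxon signed-rank test. Also control for predicted disorder and distance from the termini, since the rule hasn't been tested head to head against those controls.

Treat a median near 0.7 as a practical upper reference. That is what CABSflex manages when given the experimental structure.

If you clearly win, claim better ranking of ensemble spread and nothing more. Otherwise claim no advantage, and add proteins if the interval is wide.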